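How can a protein have a greasy anchor and still stay out of detergent? According to my reading, aggregation probably packs the lipid away, so that some of the protein tests as unanchored until guanidine unfolds it. I take from this that a test for a sticky part can miss it whenever the material bunches together around it.

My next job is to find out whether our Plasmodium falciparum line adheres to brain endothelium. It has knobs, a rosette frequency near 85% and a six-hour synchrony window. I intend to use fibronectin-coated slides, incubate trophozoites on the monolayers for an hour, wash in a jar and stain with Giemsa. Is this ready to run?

I also have material that bunches, with the part that I want to detect on the inside. The adhesin is my anchor, the rosette my aggregate, and the endothelium my detergent. I could record a negative for a line that can bind, probably because it never gets to touch.

I have no good counterpart to guanidine. Pipetted rosettes close up again, heparin can inhibit the adhesion that I want, and purified mature parasites aggregate with each other. I'll have to get there before the clusters do.

So the plan needs revising. I'll add unpurified rings, 500 µL per well at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium, and let them mature in place overnight. The jar could strip off weakly attached cells, so I'll prop the slide face down in warm, bicarbonate-free RPMI for 30 minutes before fixing. Since other groups have had mixed results, I'll keep a one-hour arm with the same wash and see whether the ring start matters for our line.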